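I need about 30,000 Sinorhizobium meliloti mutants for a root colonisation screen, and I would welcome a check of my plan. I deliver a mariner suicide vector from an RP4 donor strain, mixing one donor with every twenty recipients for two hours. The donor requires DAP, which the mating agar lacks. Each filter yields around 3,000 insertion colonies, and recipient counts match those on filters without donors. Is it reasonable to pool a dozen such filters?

Yes, it is. Trouble arises when abundant donors repeatedly mate with recipients and kill them, because suicide vectors lack entry exclusion. That is when carrying trbK on the delivered DNA pays off. Your donors are heavily outnumbered and cannot multiply on the filter, and your recipients are surviving, so keep your vector. Set up twelve separate filters under the same conditions, which should give roughly 36,000 colonies. Select for the transposon without DAP, pool the colonies, and confirm the library's diversity by sequencing the insertion sites.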